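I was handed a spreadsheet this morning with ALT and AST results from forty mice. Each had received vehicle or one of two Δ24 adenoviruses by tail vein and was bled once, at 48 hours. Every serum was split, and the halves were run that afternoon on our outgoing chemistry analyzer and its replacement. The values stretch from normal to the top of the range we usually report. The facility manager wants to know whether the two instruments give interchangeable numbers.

A serum enzyme value describes an animal around the time it was bled, and injury on another day may leave no trace in it. That matters when judging the safety of an intravenous Δ24 virus. A rise near 12 hours tracks capsid-associated death of Kupffer cells, while damage at 48–72 hours is linked to viral genes being expressed in the liver. If I were ranking these vectors, I would need both bleeds. I would also check the timing in our strain, since findings vary between labs.

But my comparison is between two halves of the same serum. Whatever happened to a mouse at 12 hours, both instruments received the same material, so a missed peak cannot create a difference between them. The samples also cover our working range. A standard agreement analysis will do.

First, I'll agree with the manager on the largest acceptable difference, before calculating anything.

Second, I'll verify the pairing and review dilution records and hemolysis flags.

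Third, I'll plot new against old for each enzyme, with the line of identity. Correlation alone won't settle this, because an instrument that always reads high can still correlate perfectly.

Fourth, I'll make Bland–Altman plots of each pair's difference against its mean. The average difference is the bias, and the limits of agreement are that bias plus or minus 1.96 standard deviations of the differences. If scatter grows with activity, I'll use logarithms and report ratios.

Finally, I'll compare those limits and their confidence intervals with our tolerance. If they fit inside it, I'll report that the analyzers are interchangeable over this range. I don't need any more blood to answer that.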